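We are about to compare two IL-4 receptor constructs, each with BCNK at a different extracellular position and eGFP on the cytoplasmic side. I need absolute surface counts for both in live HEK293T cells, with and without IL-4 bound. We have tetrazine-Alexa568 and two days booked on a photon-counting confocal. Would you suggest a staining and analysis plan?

Spend the first day measuring what fraction of the receptors gets labeled in each of your four conditions. Yield changes with site and ligand binding, so raw dye counts could show differences where receptor numbers are equal.

They could also be far too low. At the IL-4 receptor site where this is established, using your dye and cells, labeling runs fast for 1-2 minutes and then more than ten times slower. About a fifth is labeled after five minutes. More dye or warmth buys little, and neither a flattening curve nor a solution rate constant shows completion. Experience elsewhere is mixed, so see what your own cells do.

1. Pre-chill the cells and apply 1.6 µM dye on ice for 2, 5 and 30 minutes. Stay at that dose, since cells tend to look abnormal above it. Stain cells without BCNK for background.
2. Incubate 100 nM dye with a 500-fold excess of BCNK for 30 minutes, because the unreacted dye is quenched.
3. At your imaging settings, use fluorescence correlation spectroscopy to find the brightness of one reacted dye molecule and one eGFP in solution.
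4. Record 15-40 cells per condition. Divide each background-subtracted membrane count rate by its fluorophore's brightness.
5. Divide the eGFP number by 0.8 to account for dark copies, then divide the dye number by the result. This is your labeled fraction.
6. Saturate BCNK-free receptor with a fully labeled 1:1 ligand and confirm that it reads 100%. An inflated eGFP count would otherwise pass for weak labeling.

This procedure gives repeatable fractions, though it has had no direct comparison with calculated yields and won't tell you why labeling falls short.

Where healthy cells approach 100%, choose the shortest adequate stain and correct little or not at all. Elsewhere, use five minutes, keep dose, cell density and washes unchanged on the second day, and divide each condition's counts by its own fraction.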